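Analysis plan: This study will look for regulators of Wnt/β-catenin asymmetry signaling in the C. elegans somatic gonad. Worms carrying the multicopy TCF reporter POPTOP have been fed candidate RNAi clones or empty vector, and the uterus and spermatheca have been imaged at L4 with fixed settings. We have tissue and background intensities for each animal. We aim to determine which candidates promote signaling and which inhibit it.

Pathway roles will be assigned from POP-1 localization and cell fate. In this tissue POPTOP can rise with nuclear POP-1, and losing the activator LIT-1 brightens it two- to threefold. Sorting genes by brightness could therefore label activators as inhibitors.

1. We will calibrate first, because results differ between labs. We expect roughly tenfold dimming with sys-1 RNAi and brightening in a temperature-sensitive lit-1 mutant shifted for the final day. Any change of tissue, stage or shift timing will require recalibration.
2. We will divide background-subtracted intensity by that of matched controls and set thresholds from control variation, since basal signal is low and noisy. Hits will be recorded only as raising or lowering the reporter.
3. Bright hits will be retested with a pop-1 or sys-1 fragment in the same RNAi vector. The increase should disappear, although this dependence does not show that endogenous targets follow the reporter.
4. We will image GFP::POP-1 and LIT-1::GFP in the gonad, since whole-animal blots can miss local changes. More nuclear POP-1 with less LIT-1 will suggest impaired export.
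5. Lacking validated gonadal targets, we will count seam cells, normally 16 per side. Fewer suggests the unsignaled fate, while about 35–45 suggests lost POP-1 repression. We will treat mothers, weakening RNAi for essential genes, because feeding from hatching can miss the phenotype.
6. We will divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and values approaching 1 indicate lost asymmetry.
7. A bright hit with excess nuclear POP-1 and fewer seam cells will be reported as probably restraining POP-1 and possibly promoting signaling. Uncorroborated hits will remain unclassified.

The link between POP-1 and brightness is correlative, and increased SYS-1 remains possible. Seam counts are indirect evidence about the gonad and fall with either too little or too much LIT-1, so we will always read them alongside localization.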